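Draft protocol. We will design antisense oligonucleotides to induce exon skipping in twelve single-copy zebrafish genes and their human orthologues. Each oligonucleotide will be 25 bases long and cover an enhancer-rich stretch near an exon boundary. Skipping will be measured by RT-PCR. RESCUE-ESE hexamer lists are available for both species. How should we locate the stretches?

Comments. Compensation by duplicate genes is the familiar worry in zebrafish, but these genes are single-copy.

The open step invites using a separately predicted tool for each group. Each such tool brings its own errors, which can pass for properties of the group. Here the zebrafish list could steer you away from useful targets, and poor skipping would then be blamed on the fish.

Most of that list is C-rich and A-poor, unlike many verified enhancers. It favours amino acids that zebrafish exon boundaries avoid, although those boundaries closely resemble mammalian ones. It probably contains prediction artefacts, so test both lists before choosing targets.

1. Compare the base composition of shared and species-specific motifs with coding sequence and verified enhancers.
2. Across each genome's internal exons, regress amino acid frequency on distance from the boundary, over codons 2 to 34.
3. Rank-correlate these slopes with each amino acid's representation in the list. A suitable list should give a negative value.
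4. If a list fails while the species' slopes agree, repeat the test on the shared motifs and the human list. Use those that pass to nominate targets for RT-PCR.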